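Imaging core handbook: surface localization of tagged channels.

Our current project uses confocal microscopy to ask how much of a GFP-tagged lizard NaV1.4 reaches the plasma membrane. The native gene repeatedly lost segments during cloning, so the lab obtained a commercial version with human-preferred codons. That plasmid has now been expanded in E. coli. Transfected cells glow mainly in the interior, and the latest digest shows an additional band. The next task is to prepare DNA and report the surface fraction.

A quick report would blame poor trafficking, although the glowing protein may be an incomplete channel. Commercial optimization does not ensure that such a gene survives bacterial growth.

1. Sequence the whole preparation, because fluorescence cannot show that the insert is intact.
2. Screen additional colonies at 30 °C in a strain for unstable DNA. This is cheap but may fail, so begin redesigning meanwhile.
3. If independent clones keep rearranging, resynthesize for maximum DNA difference, which is the key step. Starting from directly sequenced cDNA, give each residue the synonymous codon furthest from the native one. Settle ties against the commercial version, since it also failed.
4. Remove repeats, promoter-like motifs, extreme GC content and rare-codon runs, so that you avoid adding fresh problems.
5. Check for an identical translation and disable supplier optimization, so that the design arrives unaltered.
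6. Digest and sequence every imaging batch, including after regrowth, because experience with this fix is narrow.
7. Repeat the imaging alongside mock controls. A stable gene may still give a faint signal.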